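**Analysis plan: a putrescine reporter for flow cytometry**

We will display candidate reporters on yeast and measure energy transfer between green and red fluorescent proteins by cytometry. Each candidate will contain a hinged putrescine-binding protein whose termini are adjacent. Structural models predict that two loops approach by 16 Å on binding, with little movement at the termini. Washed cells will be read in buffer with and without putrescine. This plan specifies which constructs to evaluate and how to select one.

The usual approach shortlists sites by displacement, which can exclude working sensors before any measurement. In the ADP-binding protein ParM, fluorescent proteins fused to adjacent termini give a modest response, and more candidates in bacterial screening than insertions into loops closing about 20 Å. Whether our protein shares that preference is an open question. If it does, testing only loops would cost us candidates.

We will therefore evaluate equal numbers of terminal fusions and loop insertions, built with the same fluorophore pairs and read at one pH.

For each clone, we will calculate R, the background-corrected green-to-red emission ratio under donor excitation. Its response will be R with putrescine divided by R without, minus one. A hit must reproducibly move the two channels in opposite directions. Responses of either sign will count.

Leading hits from each library will be purified and retested beside a nonbinding mutant. A responding mutant will prompt assay repair, and two unresponsive libraries will prompt a binding check and new sites. We will advance the design with the larger confirmed absolute response, retaining terminal fusions in a tie.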